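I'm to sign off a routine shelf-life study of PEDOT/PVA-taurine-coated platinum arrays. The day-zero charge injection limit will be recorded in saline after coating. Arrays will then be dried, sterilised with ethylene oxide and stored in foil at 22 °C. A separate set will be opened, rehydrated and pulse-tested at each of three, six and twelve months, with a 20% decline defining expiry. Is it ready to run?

Wear from repeated testing would be the standard objection, but each time point has its own arrays.

The clock, though, starts before preparation has finished. Whenever that happens, a one-off change caused by preparation looks like a change caused by time.

Every stored array will have been dried and sterilised, and none will have been at day zero. What little evidence exists says that this processing lowers the coating's injection limit. Some or all of our 20% allowance could be gone before storage begins, and we might assign a short life to a stable product. I can't subtract a standard loss, because none is established.

I won't sign until day zero is moved to after sterilisation and rehydration. I'll add a set to be opened as soon as aeration ends, fully rehydrated in buffered saline, and pulsed exactly like the later sets, with 100-microsecond phases to a polarisation of −0.6 V against Ag/AgCl. Unchanged charge storage capacity wouldn't excuse skipping this, as it can conceal the drop. The fresh readings can stay, to give each array an after-to-before ratio, but expiry will be judged against the newly sterilised set.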